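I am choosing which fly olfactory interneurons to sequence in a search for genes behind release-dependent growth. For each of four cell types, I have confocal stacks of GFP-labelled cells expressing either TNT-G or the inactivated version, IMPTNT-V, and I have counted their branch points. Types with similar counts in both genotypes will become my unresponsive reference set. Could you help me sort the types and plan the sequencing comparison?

Add flies carrying only the driver and GFP before you label any type unresponsive. IMPTNT-V can slightly change branching itself and may retain some activity. Matching counts could therefore mean that both constructs affected the cell, and your reference set would then contain responders.

Raise all three genotypes together in one genetic background, and score dendrites and terminals separately. Call the means R for GFP only, I for IMPTNT-V and T for TNT-G. For each type, put confidence intervals on T − R (the total change), I − R (the control's own effect) and T − I (what active toxin adds).

Decide beforehand how small a change would still matter. Admit a type to the reference set only if the intervals for both T − R and I − R exclude changes that large. Set aside types where both lines shift equally, since residual activity and nonspecific effects could each explain that. Evidence for the control's effect comes from a single cell type, so check all four. Then test the responders with Kir2.1 before you interpret their sequencing differences in terms of activity.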